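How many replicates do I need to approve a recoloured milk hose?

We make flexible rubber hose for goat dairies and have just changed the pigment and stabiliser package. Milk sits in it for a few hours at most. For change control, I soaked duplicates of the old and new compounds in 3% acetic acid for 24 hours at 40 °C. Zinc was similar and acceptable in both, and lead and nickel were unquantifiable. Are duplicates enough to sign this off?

A second liquid matters much more here than extra replicates. Your hose carries milk, whose usual simulant is 50% ethanol, and a rubber can show no quantifiable nickel or lead in acid yet exceed a limit in ethanol. The effect varies with formulation, which is exactly what you changed. Repeating the acid soak cannot reveal it.

Cut new replicates of both compounds and immerse them in 50% ethanol at 2 mL per cm², cut edges included. Redo the acid set if its ratio differed. Your 24 hours at 40 °C suits contact of up to a day, but longer use would need the ten-day test. Take ethanol blanks through every stage so that contamination is not blamed on the hose.

For ICP-MS, add internal standard to each extract, dilute it tenfold with 3.5% nitric acid, evaporate the ethanol with 90 minutes of sonication at 70 °C, and replace the lost volume.

Sign off only if each metal's worse result across the two liquids meets its limit. Ethanol is an uncertain stand-in for milk with rubber, so verify a failure in goat milk before scrapping the compound.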